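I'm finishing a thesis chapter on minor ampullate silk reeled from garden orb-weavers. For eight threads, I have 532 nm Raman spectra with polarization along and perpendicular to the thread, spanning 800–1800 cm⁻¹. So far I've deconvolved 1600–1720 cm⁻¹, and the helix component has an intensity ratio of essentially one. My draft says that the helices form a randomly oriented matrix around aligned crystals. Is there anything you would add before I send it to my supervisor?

Hold that sentence until you have analyzed the lower wavenumbers. Silk can contain α- and 3₁-helices side by side, and when both lie along the thread, one raises your amide I ratio while the other lowers it. A ratio of one could thus come from either order or disorder. This cancellation has little direct documentation, but your existing files let you test for it.

First, widen the fit to 1150–1750 cm⁻¹. Tie positions, widths and shapes across polarizations, and don't normalize the spectra individually. Allow roughly six amide III peaks, including 1266 and 1241 cm⁻¹, and add the cluster around 1416 cm⁻¹.

Next, work out P = (I∥ − I⊥)/(I∥ + I⊥) from those three peak heights for every thread. Make sure that 1266 holds steady when you alter neighboring widths, and remember that your crystals can make 1241 positive by themselves.

Should 1266 and 1416 both stand clear of zero, rewrite the passage to describe oriented helices, probably of two types. Keep your interpretation, worded as "consistent with random," only if all the helical bands are convincingly unpolarized. Otherwise, leave the question open.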